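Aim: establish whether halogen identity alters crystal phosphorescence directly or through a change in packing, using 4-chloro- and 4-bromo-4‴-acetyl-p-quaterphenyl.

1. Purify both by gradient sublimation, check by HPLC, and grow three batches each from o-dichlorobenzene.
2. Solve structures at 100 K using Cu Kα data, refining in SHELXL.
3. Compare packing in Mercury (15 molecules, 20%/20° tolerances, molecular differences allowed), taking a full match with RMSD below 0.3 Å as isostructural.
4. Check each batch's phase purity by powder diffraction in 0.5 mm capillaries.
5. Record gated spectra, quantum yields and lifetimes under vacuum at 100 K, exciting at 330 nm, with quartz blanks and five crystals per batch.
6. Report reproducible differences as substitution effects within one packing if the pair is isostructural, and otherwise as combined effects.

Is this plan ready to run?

Picture each molecule as a rod roughly 22 Å long. Quaterphenyls usually stand side by side in herringbone layers, which would put our halogens and acetyl groups at the layer surfaces. Within a layer, we expect roughly six neighbours with centres 5 to 6 Å away and another twelve within about 11 Å. Centres in the next layer are roughly 20 Å away.

Now we compare that with Mercury's cluster of one molecule and fourteen close neighbours. There are enough nearby molecules to fill it largely or entirely from one layer, depending on how neighbours are selected. Two crystals could then match fifteen out of fifteen, well below 0.3 Å, while their layers stack differently. That interface is just where chlorine and bromine could make different contacts with carbonyl groups, altering triplet formation and decay. Powder diffraction would not automatically expose the mistake, because each batch could be pure and match its own structure.

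Could X-ray absorption mislead us too? For the bromide with copper radiation, the coefficient is roughly 3 per millimetre. A loosely packed 0.5 mm capillary would still transmit about half the beam, and a small single crystal needs only routine correction. Cooling can change the ring twists in oligophenyls, but the structures and emission are both measured at 100 K, so we should be comparing the relevant phases.

On the optical side, 330 nm light will probably be absorbed near the surface, and long-lived triplets can migrate to traps. Sublimation, HPLC and agreement between batches give reasonable protection against impurity emission, while vacuum suppresses oxygen quenching and gating removes prompt fluorescence.

The main risk is therefore calling a stacking difference a direct substitution effect. I am fairly sure the test is vulnerable, although the actual stacking may prove identical. Run the plan with one change: enlarge the comparison cluster until it visibly includes both adjacent layers, perhaps 80 to 100 molecules, and require that match before declaring the pair isostructural.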